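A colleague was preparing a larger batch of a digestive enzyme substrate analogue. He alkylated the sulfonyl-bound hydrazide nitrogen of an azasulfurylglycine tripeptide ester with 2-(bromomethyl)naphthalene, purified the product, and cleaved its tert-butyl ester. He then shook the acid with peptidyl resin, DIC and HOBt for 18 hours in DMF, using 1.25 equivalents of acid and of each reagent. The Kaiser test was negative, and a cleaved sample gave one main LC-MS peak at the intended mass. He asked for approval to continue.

The work is sound, and he should carry on. What matters is the state of the sulfonyl-bound hydrazide nitrogen at the moment of activation. Had it still held hydrogen, the fragment might have transferred just its N-terminal residue, giving Kaiser-negative beads with two residues missing. Masking the nitrogen with Fmoc would then have been appropriate.

He installed the naphthylmethyl group before making the acid, however, and fragments substituted there couple normally. His LC-MS result confirms that the whole piece was incorporated, so the Kaiser test has its usual meaning of a completed coupling. Nothing needs repeating, and there is no reason to add a protection step.

He should now cap with acetic anhydride, remove the N-terminal protecting group and finish the chain as planned. If that group is Alloc, he should follow the palladium treatment with a 0.5% sodium diethyldithiocarbamate wash before the next coupling. Future batches should keep the same order of operations, since alkylating in solution is well suited to scaling up one compound.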